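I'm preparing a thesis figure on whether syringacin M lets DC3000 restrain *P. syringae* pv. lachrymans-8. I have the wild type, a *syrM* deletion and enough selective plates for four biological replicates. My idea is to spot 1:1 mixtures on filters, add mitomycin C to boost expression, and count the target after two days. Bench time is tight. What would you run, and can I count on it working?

A negative result from that design could make you dismiss real competition. Mitomycin C raises the transcript, yet can leave suppression undetected. Your pair shows it after drying and regrowth.

Start both mixtures at OD600 0.01, with 5 µL per 6 mm filter, on King's B topped with 0.5% agar containing 1 mM CaCl₂. Allow 16 hours at 28°C. Seal the filters, off the agar, over saturated MgCl₂ for 4 hours at room temperature, reserving undried controls. Move everything to fresh plates and count both strains at hour 48. Compare target numbers between wild-type and deletion mixtures within each treatment. Producer counts will fall around a hundredfold on drying, so check that both genotypes bounce back similarly.

Can you count on it? It is an established effect for exactly this pair and ratio, so expect reduced target growth, though no single run is guaranteed. The mechanism is less certain. Protein release is probable, but concentration or a weakened target could dominate. Drying both strains together works in any of those cases, so spend your bench time on that.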